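Read hastily, T cells that don't multiply on meeting a tumour are useless against it. Yet some kill it well. Division may need extra stimulation that tumour cells scarcely supply, so screening receptors by multiplication alone throws away working ones.

In toxicology, kidney cells on a chip can die without raising the injury marker KIM-1 in the outflow. The marker must be made and then shed, and some compounds possibly suppress shedding. Both tests demand something beyond the event we care about, and so undercount it.

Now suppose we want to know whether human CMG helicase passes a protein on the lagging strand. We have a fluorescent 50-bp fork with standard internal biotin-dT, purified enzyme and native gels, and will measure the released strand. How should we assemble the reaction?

Our released strand has its own extra demand: the helicase must load before it travels. Passage corresponds to killing, and loading to division or shedding. With fly and yeast CMG, a pre-bound roadblock can halve unwinding, apparently by obstructing loading. If the human enzyme behaves similarly, we would underestimate bypass.

Because our extra step comes first, we can keep the readout and finish that step early. Load CMG on bare fork with ATPγS, bind the roadblock, then add ATP with free biotin. Run roadblock-first and roadblock-free reactions alongside; inhibition confined to roadblock-first would indicate a loading defect. Choose traptavidin, since streptavidin dissociates from this attachment in duplex DNA, and verify retention on the duplex without helicase.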